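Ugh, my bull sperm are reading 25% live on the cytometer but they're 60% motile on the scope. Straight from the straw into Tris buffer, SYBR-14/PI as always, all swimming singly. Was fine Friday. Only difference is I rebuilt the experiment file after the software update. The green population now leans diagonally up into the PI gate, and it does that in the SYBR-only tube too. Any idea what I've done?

You've almost certainly lost the compensation when you rebuilt the file. SYBR-14 spills into the PI detector, pushing live sperm diagonally into the dead gate. Seeing it without any PI is the giveaway, so your sperm are probably fine.

1. Open Friday's file and compare detectors, voltages and the compensation matrix. Restore those settings and check that compensation is actually applied to the plots. The old matrix only holds at the old voltages.
2. If you can't restore it, run unstained, SYBR-only and PI-only sperm, killing the PI control with a few freeze-thaw cycles. Set voltages first, keeping the green peak on scale, then calculate compensation. Use sperm, since FITC beads won't give the right spillover.
3. If adjusting by hand, subtract green from the PI channel until the SYBR-only population lies flat, with about the same red median as unstained sperm.
4. Run a freshly thawed, double-stained sample and reset the gates. I'd expect the live percentage to be around your motility figure or somewhat higher.

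If the diagonal won't flatten, check for a saturated green signal and confirm that PI is assigned to your usual detector.

Today's data are probably recoverable by compensating afterwards, provided the signals stayed on scale and your controls use today's voltages. Once it looks right, save a template and export the matrix.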